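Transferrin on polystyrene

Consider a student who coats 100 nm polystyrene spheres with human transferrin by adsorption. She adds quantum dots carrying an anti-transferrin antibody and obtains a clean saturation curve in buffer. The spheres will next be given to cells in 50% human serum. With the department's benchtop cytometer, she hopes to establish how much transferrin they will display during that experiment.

Her buffer curve probably overstates access. Expect about 5–20% of that signal in 50% serum, even after transferrin depletion, probably because loosely bound proteins cover epitopes. Evidence spans few targets, so measure both conditions.

Use around 10¹² spheres/mL, making each event sum many otherwise undetectable particles. At fixed settings, titrate probe in buffer and verified depleted serum, read unwashed, and compare background-subtracted plateaus. Then wash serum-exposed spheres before labelling in buffer, and read prelabelled, washed spheres in serum. Full signal in both excludes protein loss and optical interference, leaving hindered binding.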